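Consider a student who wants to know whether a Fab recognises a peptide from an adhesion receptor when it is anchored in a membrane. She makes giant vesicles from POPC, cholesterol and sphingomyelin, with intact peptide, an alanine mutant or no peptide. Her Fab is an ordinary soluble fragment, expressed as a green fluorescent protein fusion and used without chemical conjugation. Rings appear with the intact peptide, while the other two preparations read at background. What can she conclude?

A hasty verdict that these rings are a lipid artefact would throw away a sound result. Remember when that worry applies. A Fab fitted with a membrane-seeking group, such as an aromatic conjugate, can settle onto cholesterol-rich vesicles that contain no epitope. It may do so while ignoring antigen-negative cells, probably because cells have a carbohydrate covering. In that case you supply a covering of roughly 3 mol% PEG2000-lipid, adjusting the amount until peptide-free vesicles fall to baseline.

But look at her reagent. Nobody has attached a membrane-seeking group to it, and her empty vesicles confirm that it has no detectable attraction to these lipids. A polymer would have nothing to correct.

So she proceeds in the usual way with the vesicles she has. She focuses on the equator, divides membrane intensity by background for twenty or more vesicles in each group, and compares the groups across independent preparations. She can conclude that the Fab recognises the anchored peptide and depends on the mutated residues. How tightly it binds on cells is a separate measurement.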